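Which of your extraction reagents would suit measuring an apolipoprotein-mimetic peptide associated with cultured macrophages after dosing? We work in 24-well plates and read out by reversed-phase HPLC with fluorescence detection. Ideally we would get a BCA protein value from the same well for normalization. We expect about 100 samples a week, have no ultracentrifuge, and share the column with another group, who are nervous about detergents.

Choose a detergent-free extractant, starting with 60% acetonitrile containing 0.1% TFA, which you can mix yourself. It releases amphipathic peptides from lipid, leaves most cell protein behind and suits a shared column. Add it to intact cells rather than splitting a cleared lysate between HPLC and BCA, since your peptide might stick to released proteins or lipids and spin out.

- Wash three times with cold PBS, add 200 µl per well, and rock sealed for 15 minutes.
- Spin the extract at 16,000 g for ten minutes in low-binding tubes. Dilute the supernatant twofold with water before injecting through a guard column.
- Air-dry the well and pellet, dissolve both in the same 200 µl of 0.1 M NaOH, and run BCA against standards in NaOH.

Check spike recovery first, spiking before the spin, and add a second extraction if it is below about 80%. Include dosed wells without cells, since peptide stuck to plastic looks like uptake.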